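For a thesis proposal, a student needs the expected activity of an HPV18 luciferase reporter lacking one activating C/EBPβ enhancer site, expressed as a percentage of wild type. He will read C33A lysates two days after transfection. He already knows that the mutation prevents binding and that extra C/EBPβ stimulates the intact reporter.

Let f be the fraction of wild-type output that depends on the site in this host. Mutation leaves 100(1 − f) percent. In HeLa or keratinocytes, f can approach 0.75, leaving 25%. That value does not transfer to C33A, where f is near zero, possibly through deficiency of the SWI/SNF ATPases BRM and BRG1. He should therefore predict about 100%.

Overexpression may act indirectly and cannot establish f. Since laboratories disagree, he should test his pair and a proven activating-site mutant in C33A beside HeLa before committing to a number.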